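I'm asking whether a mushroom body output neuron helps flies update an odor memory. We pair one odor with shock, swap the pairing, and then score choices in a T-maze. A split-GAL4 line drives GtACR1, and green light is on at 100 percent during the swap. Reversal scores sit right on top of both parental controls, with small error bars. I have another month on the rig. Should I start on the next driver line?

Give this line some dimmer light first. Silencing an output neuron can change reversal learning at a low dose yet show nothing at the highest, so even your tight null is inconclusive. How often this happens is unknown.

Train flies at 1, 5, 20 and 100 percent intensity, keeping timing constant and including both parental controls every time. Calculate experimental minus control scores per dose, with confidence intervals and multiplicity correction, then test whether the genotype difference depends on dose. Retest any hit using a fresh cross, and report all four doses.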